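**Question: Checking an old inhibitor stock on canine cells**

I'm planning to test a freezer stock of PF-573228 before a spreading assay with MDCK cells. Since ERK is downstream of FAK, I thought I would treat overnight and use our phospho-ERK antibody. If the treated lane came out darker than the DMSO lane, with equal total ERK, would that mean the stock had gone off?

**Best answer:** No, a working FAK inhibitor can increase phospho-ERK. This one does so at 10 µM in subconfluent Caco-2 cells in serum. Labs get different results, including decreases and no change in other systems, so treat it as a possibility to check in MDCK.

Under your assay conditions, collect treated and DMSO samples at about one hour and the next morning. Probe FAK-pY397, phospho-ERK and both total proteins. If pY397 doesn't drop, sort out inhibition before interpreting ERK. If it drops relative to total FAK, keep the stock, however dark the ERK band is.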